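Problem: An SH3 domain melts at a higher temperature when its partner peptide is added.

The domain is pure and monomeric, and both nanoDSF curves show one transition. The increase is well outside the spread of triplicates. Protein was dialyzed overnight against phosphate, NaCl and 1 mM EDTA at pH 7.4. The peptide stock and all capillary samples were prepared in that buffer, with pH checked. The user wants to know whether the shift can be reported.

Answer: Yes, it can. Stray metal carried by a protein or its ligand can raise Tm when it is free to bind the folded state, and that possibility normally calls for comparing untreated and Chelex-treated samples. Here, both partners are already in 1 mM EDTA, which sequesters exchangeable traces of metals such as zinc throughout the measurement. Resin treatment is unnecessary. Subtract the mean Tm of the domain alone from the mean Tm with peptide, and report the difference with its uncertainty, the peptide concentration and the full buffer composition.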